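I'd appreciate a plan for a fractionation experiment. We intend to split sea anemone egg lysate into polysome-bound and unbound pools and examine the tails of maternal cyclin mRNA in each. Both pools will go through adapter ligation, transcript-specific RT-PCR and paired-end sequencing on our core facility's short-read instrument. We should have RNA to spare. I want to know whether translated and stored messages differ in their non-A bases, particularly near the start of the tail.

Reserve RNA from both pools for a second kind of library. Cyclin amplicons from these eggs show uridine about as often as adenosine at the first tail base, whereas ribodepleted RNA-seq shows roughly a tenth as much. If the amplicon workflow is responsible for that gap, as seems likely, its percentages will misdescribe your pools however deeply you sequence. Sanger cloning is no independent check, because it retains the ligation and RT-PCR.

1. Divide each pool's RNA before ligation. Use one portion for amplicons and the other for ribodepleted RNA-seq without adapter-anchored, gene-specific PCR. This matches both stage and fraction, and it matters more than anything below.

2. Add a synthetic RNA bearing the cyclin UTR end and a pure A tail to the amplicon portion, with an identifying tag inside the amplified region.

3. Merge the amplicon pairs and keep the bases between UTR and adapter. Verify the junction against the genome.

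4. Retrieve RNA-seq reads crossing that junction. A few dozen per pool distinguish nearly half from a few percent, though a subtle difference between pools will take more.

5. For every pool and method, divide the uridine count at each position by the number of tails long enough to include it. Repeat for the other non-A bases.

6. Inspect the spike. Junction uridine approaching the sample's level means the workflow can account for the signal. A clean spike still leaves you needing the second library's support.

7. Compare the methods on whether non-A bases are present, how common they are and where they fall. Direct RNA sequencing can add a third view, but it and RNA-seq can diverge widely on frequency, so give neither the final word.

Claim a difference between bound and unbound messages only where it holds across methods. Describe junction uridine confined to the amplicons as unresolved, and draw no link from it to translation.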